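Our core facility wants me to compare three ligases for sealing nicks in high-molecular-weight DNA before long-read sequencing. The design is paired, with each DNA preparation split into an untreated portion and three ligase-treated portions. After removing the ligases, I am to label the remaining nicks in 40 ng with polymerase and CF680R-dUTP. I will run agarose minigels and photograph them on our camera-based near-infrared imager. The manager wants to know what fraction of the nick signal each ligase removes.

Neither pairing nor using a camera protects me from what is in the dye tube. CF680R-dUTP can bring along fluorescent impurities that settle at the genomic position on agarose, well behind the free nucleotide. If I loaded directly, even perfectly sealed DNA could show a convincing band, and every ligase would look less effective than it is. Calibration would not help.

I will therefore spin each stopped labeling reaction through a P30 gel-filtration column first. Controls lacking polymerase or DNA get the full dye amount and are imaged both with and without that step. Little is known about how large the background is, so I need to see it for this batch. Purified controls that still glow mean another round of cleanup.

After measuring recovered DNA, I will take (sample intensity − no-polymerase intensity) / (in-gel calibration slope × micrograms in the band). The fraction removed is 1 − treated/untreated within each preparation. Constant-mass mixtures of nicked and sealed DNA will check linearity. These remain relative figures, since one nick may carry several dyes.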